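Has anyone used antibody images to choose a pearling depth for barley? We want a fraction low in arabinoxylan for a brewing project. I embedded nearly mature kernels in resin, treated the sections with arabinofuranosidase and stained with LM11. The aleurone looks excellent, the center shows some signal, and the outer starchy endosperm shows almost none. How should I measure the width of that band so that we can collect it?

Your dark band lies directly under the aleurone, and its only pretreatment was arabinofuranosidase. In oat, that combination gives a false negative: the walls label strongly once NaOH is applied, probably through loss of acetyl groups. This rests on qualitative oat images, so check your barley before setting the mill.

Soak consecutive sections in 2 M urea for 30 minutes and rinse in PBS. Divide them among buffer, enzyme and NaOH. For NaOH, begin with 0.1 M at room temperature for 30–60 minutes, adjusting to the least treatment that gives maximal labeling without damage. Wash until neutral, block for 30 minutes with 1% BSA, and incubate in LM11 for an hour at room temperature plus overnight at 4 °C. Compare the band at fixed camera settings.

If it fills in, and both xylanase and competition with wheat arabinoxylan abolish that signal, it contained xylan all along. Either way, choose your pearling depth by chemical analysis of the fractions, since fluorescence cannot tell you how much arabinoxylan they hold.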